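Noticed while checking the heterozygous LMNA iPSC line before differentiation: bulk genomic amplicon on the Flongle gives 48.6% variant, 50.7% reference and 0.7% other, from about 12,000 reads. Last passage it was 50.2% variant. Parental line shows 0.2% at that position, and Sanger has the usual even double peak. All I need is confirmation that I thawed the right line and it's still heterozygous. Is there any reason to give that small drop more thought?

No, that drop needs no more thought. Sampling alone gives about one percentage point either way at 12,000 reads (95% interval), the earlier measurement has its own uncertainty, and ordinary PCR and nanopore variation easily covers the rest. With a near 50:50 split, a clean parental control and an even Sanger double peak, you have the expected heterozygous LMNA line. Go ahead with the differentiation.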